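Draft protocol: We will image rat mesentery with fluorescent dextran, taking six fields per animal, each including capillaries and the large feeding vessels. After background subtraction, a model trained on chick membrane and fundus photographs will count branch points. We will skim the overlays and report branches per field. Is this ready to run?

Comments: Not quite, because the model learned on different material. Borrowed expectations pull answers toward their source, as when experience with human serum overstates one transporter's share of cholesterol export into mouse serum. Here, a feeding vessel might be redrawn as several vessels of familiar size, inflating branching.

That is only a suspicion for mesentery. In skinfold chamber fluorescence images, however, such a tool can trace one thick vessel as a network and count junctions repeatedly, reaching about ten times the manual count despite similar lengths and convincing overlays.

1. Mark junctions by hand around the widest vessels and in one fine-vessel region before viewing overlays.
2. Zoom in on the widest first, expecting one centerline and one marker per fork.
3. If false junctions are common, count manually or retrain.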